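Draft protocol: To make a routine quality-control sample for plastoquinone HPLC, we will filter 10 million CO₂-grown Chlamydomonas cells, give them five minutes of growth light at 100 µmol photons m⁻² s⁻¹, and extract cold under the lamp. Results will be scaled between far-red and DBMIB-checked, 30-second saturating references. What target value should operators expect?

Comments: The control is exposed for much longer than the standard meant to bracket it. A short exposure samples only the readily reached share of a substance, so slow turnover with the remainder can carry a long exposure off the scale.

Here the remainder is stored plastoquinone, and operators expecting a midrange value would fail good runs. Despite DBMIB agreement, the bright reference is no maximum. It reduces around half the total, while your control may reach two-thirds, probably through exchange with storage. Set the target as follows.

1. Reduce half of each extract with 5 mM NaBH₄, and calculate F as untreated over treated plastoquinol signal.
2. Establish the acceptable range of F for your own strain and growth conditions, holding illumination at exactly five minutes.
3. Record F first, then both references.
4. Record 100 × (F − F_ox)/(F_red − F_ox) as an index, and never fail a run merely for exceeding 100%.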